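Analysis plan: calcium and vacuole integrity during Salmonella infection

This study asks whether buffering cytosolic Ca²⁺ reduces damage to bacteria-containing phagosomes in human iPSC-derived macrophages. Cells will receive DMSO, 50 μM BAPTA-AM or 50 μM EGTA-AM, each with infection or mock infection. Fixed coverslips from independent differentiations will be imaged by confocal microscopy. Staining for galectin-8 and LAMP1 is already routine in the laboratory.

The customary first choice would be to count galectin-8 puncta. However, its recruitment can require local Ca²⁺ leakage, and BAPTA-AM can remove nearly all labelling while damage persists or worsens. Subtracting mock values cannot correct this. Galectin-3, which is still recruited under chelation, will therefore be the primary marker.

1. We will pilot dose and timing to obtain a clear, unsaturated galectin-3 response in DMSO.
2. We will stain both galectins and LAMP1 together and segment each independently.
3. D will be all galectin-3-positive compartments per cell, or their fraction of total compartments if organelle numbers differ.
4. We will compare ΔD = mean D(infected) − mean D(mock) between arms, paired by differentiation.
5. Galectin-8 will be reported separately, including the fraction of galectin-3-positive compartments carrying it.

Loss of galectin-8 with sustained galectin-3 will suggest failed recruitment. Release of preloaded dextran will be used to confirm protection if both decline, and to assess small lesions that galectin-3 can miss. Increased galectin-3 may reflect greater injury or poorer repair, and off-target chelator effects remain possible.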